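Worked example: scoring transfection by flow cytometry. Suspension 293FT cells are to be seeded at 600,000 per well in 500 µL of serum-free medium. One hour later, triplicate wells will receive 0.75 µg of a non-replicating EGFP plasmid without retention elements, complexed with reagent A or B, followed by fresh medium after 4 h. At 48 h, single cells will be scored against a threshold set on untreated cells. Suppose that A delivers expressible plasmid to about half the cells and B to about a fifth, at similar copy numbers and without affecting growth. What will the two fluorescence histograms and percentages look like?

Flow cytometry was developed around single cells in suspension, and threshold scoring relies on positive cells being clearly brighter than a stable background. Suspension 293FT cells suit this well. They have modest autofluorescence and express common plasmid promoters strongly, and any clumps are excluded by scoring single cells.

Using the percentage to represent delivery also assumes that recipients are still fluorescent when counted. A non-replicating plasmid is diluted at division, and although 293FT cells carry SV40 large T antigen, the plasmid as specified will not be amplified. However, 48 hours allows only about two divisions, and probably fewer at this starting density. Transfected cells usually receive many copies, and EGFP, with a half-life of roughly a day, passes to both daughters. A roughly fourfold dilution is small beside signals commonly tens to thousands of times above background. Since growth is unaffected, recipients and non-recipients multiply alike and their proportions hold. Substantial loss of positives would take several more days.

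The untreated threshold further assumes that the reagents do not make negative cells glow. Complexes can raise autofluorescence slightly, but turning a fifth into a half would require a large shift of the negative peak. That is unlikely nearly two days after fresh medium was supplied, and it would be visible in the histogram.

Each histogram should therefore show a negative peak near the untreated position and a broad positive population extending over roughly two to three decades, possibly as a shoulder or plateau instead of a separate peak. Reagent A should score about 50% positive and B about 20%, perhaps slightly less where the dimmest cells overlap background. Because copy numbers are similar, the positive cells should have similar median brightness with both reagents, with A placing about 2.5 times as many cells in that region.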